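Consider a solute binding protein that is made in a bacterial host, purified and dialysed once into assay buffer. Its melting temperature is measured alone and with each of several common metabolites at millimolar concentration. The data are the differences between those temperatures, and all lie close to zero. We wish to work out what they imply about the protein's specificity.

The usual approach rejects these compounds, overlooking that the protein was made among metabolites and may still hold one.

Let P be empty protein, L free ligand and PL their complex. Since KD = [P][L]/[PL], the fraction of ligand free to cross a dialysis membrane is

f = [L]/([L] + [PL]) = KD/(KD + [P]).

With KD = 0.2 µM and [P] = 20 µM, f is about 0.01, so removal is roughly a hundredfold slower than for an unbound solute. As sites empty, [P] rises and removal slows further. A single dialysis can therefore leave much behind, although weak ligands escape readily.

The same equilibrium model predicts that excess ligand should stabilise occupied protein anyway. Do not rely on that step: in practice, a true ligand can give nothing before stripping and around 10 °C afterwards.

Hence, dialyse against about four fresh, strongly agitated baths and remeasure the identical compounds before trying others. Occupancy is inferred from recovery in a few proteins, so check yours by mass spectrometry or look for a lowered baseline melting temperature.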